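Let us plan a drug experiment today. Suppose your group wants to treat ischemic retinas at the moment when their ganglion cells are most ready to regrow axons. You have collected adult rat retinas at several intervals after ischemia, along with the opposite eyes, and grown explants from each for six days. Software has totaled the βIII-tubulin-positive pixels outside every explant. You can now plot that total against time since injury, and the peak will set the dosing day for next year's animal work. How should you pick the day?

First establish what is peaking. Injury of this kind sends extra astrocytes and Müller cells out onto the coverslip, and some carry βIII-tubulin. Your curve can climb without a single additional axon, so you might schedule treatment for the height of glial migration.

Begin with explants of equal size, labeled for tubulin, nuclei, and GFAP, which marks these glia. Photograph the entire rim.

Next comes the decision that matters most. Accept a fiber as an axon only when it is thin, continuous, tubulin-positive, and GFAP-negative. Broad, star-shaped cells with tubulin around the nucleus are easy to reject. But glia also extend long processes from the tissue with no nucleus in view, and those will fool you on shape alone.

Where the labels overlap, step through confocal sections. Axons often travel on glia, so subtracting the GFAP-positive pixels would cost you real axons, particularly in injured samples.

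Now draw a contour 200 µm from the edge, and have someone blind to condition count the axons crossing it. Apply the GFAP rule at every crossing, since glia may get that far.

Give the glia their own measurements. Divide GFAP-positive area outside the explant by explant area, and tally double-positive cells separately. Because outgrowth varies widely, average about five to eight attached explants per retina. Then compare the two eyes of each animal and plot the difference in axon counts against time.

Finally, revisit your original curve. Sort its signal into axonal, glial, and ambiguous parts. Does the axonal peak survive both with and without the ambiguous part, and do the crossings agree? If so, you have a candidate day. The evidence on timing is thin, so your own time course must guide you, and growth in a dish still leaves regeneration in the animal to be tested.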